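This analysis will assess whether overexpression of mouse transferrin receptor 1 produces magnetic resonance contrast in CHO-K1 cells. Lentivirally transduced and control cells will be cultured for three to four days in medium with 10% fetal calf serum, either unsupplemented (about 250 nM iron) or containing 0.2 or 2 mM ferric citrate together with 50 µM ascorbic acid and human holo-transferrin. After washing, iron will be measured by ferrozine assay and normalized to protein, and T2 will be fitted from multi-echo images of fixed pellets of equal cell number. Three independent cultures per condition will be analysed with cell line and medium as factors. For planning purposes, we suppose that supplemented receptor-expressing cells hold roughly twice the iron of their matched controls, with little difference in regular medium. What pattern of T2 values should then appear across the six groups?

Imported iron is stored mainly in ferritin, whose mineral core speeds the transverse relaxation of nearby water. The rate 1/T2 therefore rises roughly linearly with cellular iron above a baseline.

Although 2 mM iron sounds toxic, citrate-bound ferric iron in serum-containing medium enters cells slowly and is largely sequestered in ferritin. Both lines receive the same dose, washing removes detached dead cells, and measurements are matched for protein or cell number, so cell death is unlikely to create the difference between lines.

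The two unsupplemented groups should have the longest T2 values and be nearly indistinguishable. Supplementation should shorten T2 in both lines, with receptor-expressing cells shorter than their controls at each dose. Provided loading rises with dose, receptor-expressing cells at 2 mM will have the shortest T2 and darkest pellets. Doubling iron will reduce T2 by less than half, because baseline relaxation is unchanged. This should appear as an interaction between cell line and medium, indicating receptor-dependent contrast that requires supplementation.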